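When you use enzymes to detect sulfated α-1,3-mannan in diatom culture medium, you might expect no product to mean little or no mannan. However, enzymes that digest the pure glycan can be inactive on unpurified exudate, yet work after anion-exchange enrichment. The evidence for this failure is anecdotal and concerns Polaribacter enzymes on Conticribra weissflogii medium. Whether it extends to concentrated, desalted medium, other diatoms or seawater isn't established.

One guess is that other sulfated glycans bind and inhibit the enzymes. The mannan may instead simply be too dilute, since cultures can hold roughly a thousandfold less than the 1 mg/mL used in a standard digest. Anion exchange with a narrow salt window both purifies and concentrates, so it addresses either cause and is the default. Expect to lose about a fifth of the mannan.

1. For C. weissflogii, wash off the other anionic glycans, which elute at 0.5–1.2 M NaCl. Collect the 1.35–2.5 M fraction and desalt it.
2. Spike a measurable amount of pure mannan, near the level you need to detect, into both sample and buffer. Digest these alongside unspiked and heat-inactivated controls, using 0.01–0.1 mg/mL each of the endo-sulfatase/endo-mannanase PbSulf1-GH195 and the mannosidase PbGH92_1. Use 10 mM MOPS at pH 7.5 with 500 mM NaCl and 3.5% sea salts.
3. Compare the signal gained from each spike. Equal gains mean that the enzymes work in your sample, while a smaller gain in the sample means interference.
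4. Use a dilution series of pure mannan to confirm that you could detect the concentration you care about, allowing for enrichment and losses.

Measure reducing ends with the PAHBAH assay, which responds linearly. These enzymes release mostly mannose-6-sulfate, so add the sulfatase PbSulf2 if you measure free mannose instead.

You can also confirm digestion on a fluorophore-assisted carbohydrate gel, where PbSulf1-GH195 gives an oligosaccharide ladder and adding PbGH92_1 gives a mannose-6-sulfate band. For this qualitative test, a broad 0.5–5 M fraction works with C. weissflogii, Thalassiosira pseudonana, T. rotula and Chaetoceros affinis, even though that window doesn't exclude the suspected inhibitors.

Concentrating and desalting alone is still appropriate when the spike is recovered well and sensitivity is adequate. If both conditions hold, report a negative as "not detected" and give the detection limit, whether or not you used a column. If either fails or is unchecked, call the result inconclusive, enrich the sample and repeat the digest with the spike.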